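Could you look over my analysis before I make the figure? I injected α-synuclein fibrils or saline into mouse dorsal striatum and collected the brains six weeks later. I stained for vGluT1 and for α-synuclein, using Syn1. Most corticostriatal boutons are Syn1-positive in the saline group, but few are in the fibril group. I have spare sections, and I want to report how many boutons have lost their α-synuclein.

Staining reports accessible epitope, so hidden protein looks like missing protein. Syn1 binds residues 91–99, at the fibril core's edge, which aggregation may conceal. Stain adjacent sections from every mouse for vGluT1 and a C-terminal epitope, using Syn9027 (130–140), for example. For each antibody, calculate bouton intensity loss as 100 × (1 − seeded mean / saline mean). A decline in both supports depletion. Lead with those two estimates, because positive counts can disagree sharply even when intensities roughly agree. Treat loss seen only with Syn1 as possible, unproven masking, and do not call those boutons empty.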